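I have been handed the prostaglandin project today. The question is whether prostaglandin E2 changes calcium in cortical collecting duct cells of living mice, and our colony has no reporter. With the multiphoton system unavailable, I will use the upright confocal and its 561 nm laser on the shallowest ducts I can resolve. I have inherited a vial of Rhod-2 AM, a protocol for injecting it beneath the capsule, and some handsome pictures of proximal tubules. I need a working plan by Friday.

Those pictures tell me nothing about my target cells. Subcapsular dye leaves collecting ducts virtually unstained, whichever microscope I use, and I would read their flat traces as no response. Sulfinpyrazone does not rescue them, so access is the likely obstacle, although that is unproven. I need micropuncture.

1. I will exteriorise and steady the kidney under anaesthesia, leaving room for the micromanipulator.

2. I will dissolve the dye in DMSO, dilute it in saline to a trial concentration of 100–200 µM, and fill a sharp pipette with a tip a few micrometres across.

3. I will give a filterable green tracer intravenously and look for surface segments that fill late, since these are distal.

4. I will enter one, or the interstitium next to it, and infuse slowly. A capsular blister means I am too shallow. After several sites, I will withdraw and wait about 30 minutes.

5. I will find branching ducts with cobblestone epithelium. My decisive check is that their own cytoplasm is clearly brighter than in uninjected regions while fluid still flows. Otherwise I adjust the dose or site. I will exclude injured cells and those with mitochondrial speckling.

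6. I will record at about 1 Hz, for as long before dosing as afterwards. Some cells may peak about threefold on their own, and a brief baseline could make me credit the prostaglandin. I will subtract background and normalise to fluorescence between peaks.

7. I will compare changes in average signal and peak rate with vehicle, counting mice as replicates. I will also follow lumen width, since altered flow could shift calcium indirectly, and apply local ATP before calling any cell unresponsive.

The loading evidence is only qualitative and does not favour lumen or interstitium, so I will try both. I must also confirm that the signal lasts for my whole recording. Uneven labelling rules out a trustworthy responder percentage, and prolonged imaging or following waves between cells would call for a genetically encoded indicator.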